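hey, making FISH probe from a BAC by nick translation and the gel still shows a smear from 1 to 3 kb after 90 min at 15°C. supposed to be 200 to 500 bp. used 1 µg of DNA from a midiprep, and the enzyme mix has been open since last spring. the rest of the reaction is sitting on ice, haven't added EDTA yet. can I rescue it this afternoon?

Yes, very likely. The fragments are just underdigested, probably because the DNase I in the old mix has lost activity, and without EDTA the reaction can simply carry on.

1. Add fresh enzyme mix at the original amount and return the tube to 15°C. If you only have the old mix, add DNase I instead. Dilute a 1 U/µL stock 1:100 in cold reaction buffer and start with 1 µL per 50 µL reaction.
2. After 20 to 30 minutes, put it on ice and run about 100 ng on a 2% gel. Heat that aliquot at 95°C for three minutes and chill it first, because nicked double-stranded DNA looks longer than the strands you'll hybridise.
3. Repeat in 15 minute steps until most of the smear is 200 to 500 bases, adding more DNase if it barely moves. Go gently, as overdigestion can't be undone.
4. Stop with EDTA to about 20 mM and heat at 65°C for 10 minutes.

If fresh enzyme does nothing, suspect salt, ethanol or EDTA carried over from the midiprep. Reprecipitate the BAC, wash with 70% ethanol, dissolve in water and start again.

The old polymerase may be weak too, so test the probe on a control slide before using precious samples.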